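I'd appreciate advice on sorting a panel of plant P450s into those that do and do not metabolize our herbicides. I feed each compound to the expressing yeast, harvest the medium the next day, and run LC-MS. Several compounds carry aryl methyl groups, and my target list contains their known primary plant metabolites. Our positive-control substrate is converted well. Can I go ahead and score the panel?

Expand your targets first. Overnight, an aryl methyl can pass through the alcohol and become trapped as the acid, beyond the reach of yeast's aldehyde reductases. From each parent mass, corrected for ester cleavage, search +15.995, +13.979 and +29.974 Da. Verify acids against empty-vector cultures and a standard. Expect acid from pinoxaden with CYP81s, though evidence is slim, and keep both outcomes open elsewhere.

Next, repeat culture negatives in microsomes, and any microsomal negatives in cultures. Each can hide real activity, and your positive control vouches only for its own substrate.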